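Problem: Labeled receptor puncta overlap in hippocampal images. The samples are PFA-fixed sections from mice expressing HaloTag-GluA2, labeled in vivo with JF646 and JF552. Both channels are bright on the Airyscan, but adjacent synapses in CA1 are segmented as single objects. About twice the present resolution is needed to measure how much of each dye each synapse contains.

Remedy: Expand the sections twofold in pure water, with no softening step.

Standard expansion protocols use protease or hot SDS. However, each dye is attached to the gel only through its protein, so either treatment can let signal escape despite the covalent dye-tag bond. The size of that loss is unknown, but the risk is unnecessary here. Intact sections in the following gel swell to only about double their size without cracking. Restraining them with PBS would just reduce resolution.

1. Incubate for 1 hour in PBS with 0.033 mg/ml acryloyl-X.
2. Shake on ice for 30 minutes in PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO.
3. Set the gel in a chamber for 1 hour at 37°C.
4. Trim it and place it directly in pure water. Give it three 1-hour water washes at room temperature.
5. Mount it in a glass-bottom well, pressing a coverslip onto four dabs of silicone grease. For drifting gels, precoat wells with 0.2 mg/ml poly-L-lysine containing 1:500 Photo-Flo.
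6. Collect Airyscan stacks with a 40×/1.2 water objective at about 57 × 57 × 230 nm per voxel.
7. Register channels, segment synapses and subtract local background. Convert intensities to concentrations using identically imaged standards before comparing dyes.

Verification: Labs report mixed outcomes in water. Thick slices with heavier anchoring and more acrylate and crosslinker can crack, for reasons not yet isolated, so keep this recipe together and try one section first. Compare landmark spacing before and after, inspect for damage, and sum background-subtracted fluorescence over matched regions. Expect voxels about eightfold dimmer from dilution alone.

Limits: Tougher tissue, heavier fixation or greater expansion may still require softening. Shape measurements need separate validation of nanoscale isotropy.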